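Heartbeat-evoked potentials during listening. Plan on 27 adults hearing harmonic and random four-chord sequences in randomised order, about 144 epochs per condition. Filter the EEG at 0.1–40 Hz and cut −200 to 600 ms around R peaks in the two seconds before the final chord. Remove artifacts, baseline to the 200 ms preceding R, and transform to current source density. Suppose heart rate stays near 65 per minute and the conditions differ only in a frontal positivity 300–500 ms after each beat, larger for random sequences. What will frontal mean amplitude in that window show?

The main thing to check is whether the baseline differs between conditions, since any difference there is subtracted from your measurement. At 65 per minute, beats are about 920 ms apart, so the baseline covers roughly 720–920 ms after the previous R peak. That beat's positivity ended at 500 ms, leaving over 200 ms of clearance. Overlap would require intervals below 700 ms, or rates above about 86 per minute, well beyond ordinary variation of roughly 50 ms. The next beat also falls safely after your epoch ends.

A constant offset between conditions would cancel on subtraction. A difference in anticipatory drift would not: roughly 1 μV per second would leave 0.5 μV across the half second between baseline and measurement. That is worth checking with surrogate R peaks in real recordings, but your supposition that only the post-beat positivity differs excludes it here. The cardiac field likewise cancels between conditions.

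Processing should preserve the effect. The 0.1 Hz high-pass has a time constant near 1.6 seconds, long beside a 200 ms deflection, and beats recur at about 1.1 Hz, well within the passband. The small downward shift it introduces is shared by baseline and window. Current source density would attenuate a very broad distribution, but should retain a localized frontal peak with its sign intact.

Frontal mean amplitude at 300–500 ms will therefore be more positive for random than for harmonic sequences, faithfully reflecting the difference you describe, in current source density units and possibly with weaker opposite-signed flanks. As a rough guide in voltage terms, 10 μV of single-epoch noise falls to 0.8 μV over 144 epochs, giving about 0.2–0.25 μV of measurement error on the group difference. An effect approaching 1 μV should be clear, and you can keep the baseline and window as planned.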